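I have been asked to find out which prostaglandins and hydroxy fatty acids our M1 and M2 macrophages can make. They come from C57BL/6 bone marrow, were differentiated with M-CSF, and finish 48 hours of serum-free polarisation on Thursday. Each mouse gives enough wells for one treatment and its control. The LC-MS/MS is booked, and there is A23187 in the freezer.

The usual ionophore pulse (2.5 µM, 15 minutes) can barely stir these cells, so I could miss minor products. Sterile-filtered Staphylococcus aureus-conditioned medium should bring out substantially more COX and 5-, 12- and 15-LOX products. I'll get some ready-made and apply it at 1% v/v in PBS with 1 mM calcium chloride for 3 hours at 37 °C, giving controls 1% uninoculated broth. Results differ between labs, so I need to check that protein-normalised amounts rise above control for each product class.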